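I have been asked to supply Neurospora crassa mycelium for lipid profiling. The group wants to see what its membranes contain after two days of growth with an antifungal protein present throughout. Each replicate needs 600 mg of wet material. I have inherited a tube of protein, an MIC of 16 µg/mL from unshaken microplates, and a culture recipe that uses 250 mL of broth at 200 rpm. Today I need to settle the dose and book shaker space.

Most people would take a tenth of the MIC and set up spare flasks. But if that dose stops growth, my spares will be empty too. A protein added with the spores can block growth in strongly shaken flasks at around a sixtieth of its plate MIC. Even at half that dose, I could lose about 95% of the harvest. Rich broth and a heavy inoculum are no guarantee against this.

The evidence comes from a single protein and fungus, and the cause is unknown, so I need a Neurospora pilot. I will follow the full 250 mL recipe, halving from 1 µg/mL to about 0.016 µg/mL, and leave one culture untreated. After two days I will weigh everything, then extend the range if it has missed partial growth.

Once a dose gives repeatable inhibition and a usable yield, I can book space. If it gave 80 mg per flask, 600 divided by 80 would round up to eight flasks per replicate.

Briefly treating grown mycelium would be easier, but it would show an acute response, and the group asked about membranes built during exposure.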